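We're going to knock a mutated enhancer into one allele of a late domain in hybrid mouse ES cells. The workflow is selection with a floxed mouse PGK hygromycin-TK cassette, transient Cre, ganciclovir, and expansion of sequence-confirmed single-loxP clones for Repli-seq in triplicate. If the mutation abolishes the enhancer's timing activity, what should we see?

Selecting an edit puts an extra active gene into the domain, and that can produce a shift of its own. Mouse PGK can make late DNA replicate earlier, probably through transcriptional elongation, so a dead enhancer could seem partly functional. This is why human PGK with a short transcript is preferred for markers that stay.

The promoter has to be there to drive transcription, however, and your single-loxP clones will have lost it before you expand them. Its species therefore matters little, and you can use the vector as planned. With an inactive enhancer, the domain should remain late, with the same difference between homologs as in parental cells.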